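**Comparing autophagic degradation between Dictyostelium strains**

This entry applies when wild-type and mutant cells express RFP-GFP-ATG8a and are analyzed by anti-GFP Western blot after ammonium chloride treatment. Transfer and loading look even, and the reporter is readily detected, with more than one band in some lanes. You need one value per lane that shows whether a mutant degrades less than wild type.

**First action:** Locate the band near 54 kDa and evaluate it as the cleavage product. The reporter can lose ATG8a and persist as intact RFP-GFP, with neither fluorophore detectable alone. Scoring only 27 kDa GFP can therefore return almost zero for all strains and conceal a true defect.

**Procedure**

1. Predict the masses for your own fusion, counting the linkers. Retain the membrane from 20 to 100 kDa.
2. Make sure the set includes wild type, the test strain and a known autophagy mutant, each with an untreated control. Apply 100 mM NH4Cl twice, for two hours each time, to slow lysosomal digestion and let the product build up.
3. Assign the bands by antibody. The full-length protein, around 70 kDa, reacts with anti-GFP, anti-RFP and, if available, anti-ATG8a. The 54 kDa product reacts with only the first two and should be fainter in the known mutant.
4. Quantify both bands on the anti-GFP image and remove background. Calculate fraction cleaved = product / (product + full-length protein).
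5. Look at the free GFP position. Include a band there in both numerator and denominator only when the controls show that it requires autophagy. An empty position is no reason to reject the blot.
6. Compare strains that received the same treatment. A reproducibly smaller fraction points to reduced autophagic degradation, but does not give an absolute rate.

**Verification:** In treated live cells, count red-only puncta, which are autolysosomes, as a share of red-only plus yellow puncta. This share should move the same way as the blot index, although the fold change can differ. Cells lacking ATG12 or ATG16 retain some autolysosomes, so their product band need not disappear.

**Limits:** Evidence for this banding covers one construct under one treatment, and the formula is a suggested way to quantify it. After changing linker, fluorophore, treatment or organism, use an autophagy-deficient control to identify the relevant fragment again. With a GFP-only reporter, continue to score free GFP.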